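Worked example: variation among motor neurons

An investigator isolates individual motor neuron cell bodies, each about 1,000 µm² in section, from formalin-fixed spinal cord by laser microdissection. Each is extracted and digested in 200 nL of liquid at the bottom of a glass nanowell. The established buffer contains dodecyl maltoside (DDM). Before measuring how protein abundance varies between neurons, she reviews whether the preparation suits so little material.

A quick decision to remove the detergent would confuse the type of tissue with the conditions of processing. DDM can depress identifications from microdissected fixed tissue when it is prepared in roughly 13 µL droplets hanging from Teflon. In that arrangement, the material and small contact area probably leave little adsorption to counter.

These neurons lie on glass in 200 nL. The contact area is large relative to the volume, and a single cell has little protein to spare. Removing DDM could increase surface losses, and uneven losses could be mistaken for biological variation.

The investigator should therefore retain the established buffer. She confirms capture under the microscope, dispenses the buffer, and heats and digests under humid, enclosed conditions. She then acidifies and loads the peptides with minimal transfers, alongside reagent and membrane blanks.

Because laboratories have not reached uniform conclusions about detergent, even on Teflon, any proposed change needs local verification. At least five matched samples per condition, searched separately and compared for depth and precision, provide a reasonable first test.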